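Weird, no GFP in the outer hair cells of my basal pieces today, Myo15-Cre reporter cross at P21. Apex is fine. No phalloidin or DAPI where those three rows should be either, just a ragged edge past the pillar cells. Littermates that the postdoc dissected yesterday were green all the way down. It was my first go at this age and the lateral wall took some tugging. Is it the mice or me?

Almost certainly the dissection, and it's a very common first result at P21. A reporter failure would leave DAPI and phalloidin intact. Your outer hair cells most likely came away with the lateral wall, since the base tears easily just beyond the pillars.

To confirm, look for the missing green strip on any saved lateral wall scraps. Real hair cell loss would leave supporting cell nuclei and phalloidin-positive scars.

For the next attempt:

1. Fix in 4% PFA, flushed gently through the round and oval windows, for about two hours at room temperature.
2. Decalcify in 120 mM EDTA at room temperature with rocking for two to three days, until the bone dents without resistance. Needing to tug often means it's still too hard.
3. Separate the turns, then cut the lateral wall off with fine spring scissors or a microblade, holding the tissue by its modiolar side.
4. Leave a rim of spiral ligament at the base, trimming only enough for the piece to lie flat.

Practise on spare ears under a fluorescence dissecting scope if you have one, so you can see the rows as you cut. If the base still tears, have the postdoc dissect the other ear of the same mouse, or cryosection it. Today's intact apical pieces are still usable.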